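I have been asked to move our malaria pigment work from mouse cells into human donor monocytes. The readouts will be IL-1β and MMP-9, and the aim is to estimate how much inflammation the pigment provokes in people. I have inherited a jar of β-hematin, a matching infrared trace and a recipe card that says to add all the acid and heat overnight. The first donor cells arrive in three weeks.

The natural first move is to weigh out the jar's contents and run a dose curve. But adding acid all at once favors nanocrystal aggregates, and infrared cannot reveal them. Weight for weight, they lift IFNγ-induced nitric oxide in a mouse line about threefold, compared with twofold for parasite-sized crystals.

So I will book the scanning electron microscope first. Unless I see uniform 0.8–1.0 µm crystals, I will make a fresh batch, stirring throughout dissolution and a 20-minute dropwise acidification to about pH 4, then annealing undisturbed at 70°C for 18 hours. I will image that too after washing and drying.

Could I just scale the old jar's results down by surface area? No, because the response changes far less than size does, and human cells may behave differently anyway.

I cannot even assume the jar overstates real pigment. Lipid-bearing natural pigment can raise both my readouts when synthetic material does not, although the evidence is narrow and labs disagree. Each donor's cells will therefore get validated crystals and natural pigment at matching heme doses, alongside untreated controls.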